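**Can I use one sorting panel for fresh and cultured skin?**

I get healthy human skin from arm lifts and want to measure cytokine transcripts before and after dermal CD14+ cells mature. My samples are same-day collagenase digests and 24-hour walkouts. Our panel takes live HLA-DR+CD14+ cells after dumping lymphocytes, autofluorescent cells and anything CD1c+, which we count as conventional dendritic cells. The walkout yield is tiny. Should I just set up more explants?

**Best answer:** Take CD1c out of the dump first. The CD14+ cells that walk out are essentially CD1c+ dendritic cells, so you are discarding them. Your digest gate captures CD1c− macrophages, which remain in skin.

Sort CD14+CD1c+ cells from both sources, keeping dim positives above each source's fluorescence-minus-one boundary. Simply accepting every CD14+ cell would leave macrophages on one side, making cell identity look like maturation.

Experience varies among labs, so test this by digesting a used explant. The CD14+CD1c− cells should still be inside, with few among your walkouts.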